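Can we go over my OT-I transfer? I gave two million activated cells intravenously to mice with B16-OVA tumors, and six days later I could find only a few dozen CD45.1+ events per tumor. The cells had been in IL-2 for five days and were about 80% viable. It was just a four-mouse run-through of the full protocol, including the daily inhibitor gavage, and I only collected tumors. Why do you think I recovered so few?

My first suspect is poor persistence, since five days in IL-2 can yield effectors that die after cytokine withdrawal. Tumors alone can't distinguish that from drug effects or processing losses. The inhibitor also reaches your OT-I cells and could reduce their numbers, especially if it harms dividing cells. That varies by compound and model, so it needs checking.

Repeat with vehicle and inhibitor arms, collecting blood, spleen, draining node and tumor on days three and six with counting beads.

- Low numbers everywhere in both arms suggest poor survival or missed injections. Transfer on day three or four, above 90% viability, and consider IL-2 support or 5 Gy irradiation the day before.
- Loss only with inhibitor implicates the drug, so see whether host leukocytes fell too, and delay or pulse dosing.
- Good spleen numbers with empty tumors suggest antigen loss or poor extraction. Check OVA expression, and spike OT-I cells into tumor before digestion to test recovery and staining.

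First check how much you acquired, because scarce host CD8 events could reflect sampling or processing, as well as the drug.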